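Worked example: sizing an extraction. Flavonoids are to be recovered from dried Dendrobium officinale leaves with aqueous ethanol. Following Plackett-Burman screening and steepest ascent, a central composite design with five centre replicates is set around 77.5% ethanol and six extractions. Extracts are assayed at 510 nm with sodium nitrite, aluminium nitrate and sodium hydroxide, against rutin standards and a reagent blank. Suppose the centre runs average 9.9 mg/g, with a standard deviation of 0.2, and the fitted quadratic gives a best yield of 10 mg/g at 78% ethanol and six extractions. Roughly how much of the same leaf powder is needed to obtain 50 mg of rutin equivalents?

The required mass is the target divided by the yield, so the question is whether 10 mg/g will hold when the extraction is repeated.

A quadratic only approximates the true response, and its maximum can be an artefact, especially far from measured points. Here, however, the optimum of 78% ethanol and six extractions is practically the design centre, where five real runs averaged 9.9 mg/g with a standard error of about 0.09. The model could have the wrong shape elsewhere and still miss this yield by only a percent or two. Discarding it altogether changes the calculated mass from 5.00 to 5.05 g.

The molecules' own history also deserves a look. A flavonoid glycoside in the dried leaf is wetted, dissolves, diffuses out and then waits in the pooled extract while later rounds finish. Concentrated ethanol suppresses the enzymes that might degrade it, and any loss to air or warmth is already included in the measured yield. In the assay it meets nitrite, aluminium and finally alkali, where it is chemically altered and its colour becomes time-dependent, but the rutin standards pass through the same sequence. Only substantially longer waits or heating in the preparative run would introduce a new loss, and a batch of a few grams needs neither.

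Finally, different flavonoids give different colour yields, while other catechol-bearing phenolics and leaf pigments can contribute at 510 nm. That could matter considerably if the target were 50 mg of actual flavonoid. The target is stated in rutin equivalents, however, so it is in the same operational units as the yield.

About 5 g of the same leaf powder is needed, since 50 mg divided by 10 mg/g is 5.0 g. It should be extracted six times with 78% ethanol at the same solvent-to-solid ratio, time and temperature. Weighing out about 5.3 g gives a reasonable margin for run-to-run variation.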